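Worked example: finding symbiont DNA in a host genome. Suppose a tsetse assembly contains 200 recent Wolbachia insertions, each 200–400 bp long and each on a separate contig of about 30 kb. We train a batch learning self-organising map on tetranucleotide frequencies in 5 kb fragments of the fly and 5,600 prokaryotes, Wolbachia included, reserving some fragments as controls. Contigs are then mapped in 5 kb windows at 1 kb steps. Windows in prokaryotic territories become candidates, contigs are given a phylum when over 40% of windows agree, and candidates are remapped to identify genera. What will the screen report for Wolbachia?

I'll follow one insertion through the steps. It is recent, so it should retain Wolbachia's composition, and Wolbachia is in the training set. But windowing also averages it with its surroundings. An insertion of 200–400 bp makes up only 4–8% of a 5 kb window, leaving 92–96% fly. I'd expect to need roughly half a window of bacterial sequence to cross into prokaryotic territory. This small shift should vanish within ordinary host variation, especially as both genomes are AT-rich.

The vote then acts as a second length filter. A 30 kb contig gives 26 windows, of which only five or six touch the insertion. Even if all were flagged, that is at most 23%, well short of 40%.

Would the controls warn me? They are pure 5 kb fragments, so they could classify beautifully without testing mixed windows. Genus remapping cannot help either, because it only sees existing candidates.

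I therefore expect the screen to report essentially no Wolbachia, with the 200 contigs assigned to the fly despite every one carrying an insertion. To find them, I'd align the assembly against Wolbachia genomes with BLASTN and confirm the junctions with spanning reads.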